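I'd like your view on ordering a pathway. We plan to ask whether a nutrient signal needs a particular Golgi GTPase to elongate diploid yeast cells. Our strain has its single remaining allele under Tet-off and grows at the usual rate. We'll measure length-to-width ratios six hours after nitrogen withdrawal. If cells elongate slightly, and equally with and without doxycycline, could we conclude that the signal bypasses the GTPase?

Your argument needs one condition in which the system is intact, and both of yours have been rebuilt. Two conditions can agree because they are both impaired. Something comparable happens when fungi with a copper-controlled gene are studied in mice. The brain, where the gene is on, looks like a healthy reference for the lung, but fungal numbers can drop there as well, probably from overexpression, disguising part of the knockdown's cost.

In your case, slight elongation without doxycycline could be all that survives of a much stronger response. Repression would add little, and you would leave the GTPase out of a pathway that depends on it.

So that result wouldn't establish a bypass. Swapping the promoter and deleting an allele can compromise function before any repression, without disturbing growth or transcript level. Put the wild-type parent through the same nitrogen withdrawal, together with your strain carrying a restored copy under its own promoter, all with and without doxycycline. If those two elongate strongly while your untreated strain barely does, the GTPase is needed for the full response. Confirm that in an independent transformant before drawing the pathway.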